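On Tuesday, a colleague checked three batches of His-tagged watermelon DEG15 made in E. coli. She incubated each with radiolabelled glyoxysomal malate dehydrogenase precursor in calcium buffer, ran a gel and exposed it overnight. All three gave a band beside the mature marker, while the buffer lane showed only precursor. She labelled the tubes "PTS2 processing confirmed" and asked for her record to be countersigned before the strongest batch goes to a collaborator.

I cannot countersign that label yet. The gel shows that the tubes contain a protease. This precursor is trimmed to mature size even by unrelated enzymes and by DEG15 in its general protease mode, so a batch without any specific activity could look just as good.

Please repeat the check with labelled precursors of thiolase and glyoxysomal citrate synthase. Purify new enzyme, since it degrades overnight in the refrigerator. Combine 10 µL with 10 µL of substrate at 30°C, and compare 2 mM calcium plus calmodulin with 2.5 mM EDTA/EGTA after three hours and overnight. Load mature markers, a buffer control and an inactive-enzyme control.

A batch earns the label when both new substrates give sharp mature-sized bands missing from both controls. Cutting malate dehydrogenase alone is a failure, however strong the band.

Warn the collaborator that every batch could fail and that calcium and calmodulin may not help. The assay itself still lacks validation with a working recombinant enzyme, so dimer isolated from plants would be a valuable positive control.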